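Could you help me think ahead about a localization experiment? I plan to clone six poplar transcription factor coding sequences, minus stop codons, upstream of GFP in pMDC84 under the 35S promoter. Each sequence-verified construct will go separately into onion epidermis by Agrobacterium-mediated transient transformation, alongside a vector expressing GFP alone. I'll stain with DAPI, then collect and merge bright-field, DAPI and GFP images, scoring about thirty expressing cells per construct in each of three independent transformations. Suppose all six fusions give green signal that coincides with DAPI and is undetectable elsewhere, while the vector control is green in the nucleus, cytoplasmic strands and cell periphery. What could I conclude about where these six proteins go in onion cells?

The comparison rests on what differs between your fusions and free GFP, apart from any targeting information. One worry is that GFP itself might collect in the nucleus and take its partner along. At about 27 kDa it diffuses through nuclear pores, and the nucleus often looks bright because it is a thick body in a cell whose cytoplasm is a thin film around the vacuole. But to explain your result, the tag would have to clear the cytoplasm of signal, and your control shows that it doesn't. The fusions are also larger, which slows passive entry and gives no reason for them to concentrate there. Cleavage releasing free GFP would simply reproduce the control pattern.

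The other difference is brightness. Transcription factor fusions often accumulate less than free GFP, so a dim, evenly distributed protein might be visible only in the nucleus, and this detection limit wouldn't cancel between samples. It would matter if the nuclei were barely above background. With clearly bright nuclei, the strands and periphery should be visible too if they held a similar concentration, so this is unlikely to explain a consistent pattern across your cells. You can confirm it in the images you collect, by comparing fusion and control cells of similar nuclear brightness.

You could conclude that all six proteins, as C-terminal GFP fusions expressed from 35S, localize to the nucleus in onion epidermal cells, consistent with their predicted roles as transcription factors. The accumulation is attributable to the poplar sequences, whether through their own import signals or through binding to nuclear partners. I would write "GFP signal was detected only in the nucleus", which allows for a small pool elsewhere below your detection limit.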